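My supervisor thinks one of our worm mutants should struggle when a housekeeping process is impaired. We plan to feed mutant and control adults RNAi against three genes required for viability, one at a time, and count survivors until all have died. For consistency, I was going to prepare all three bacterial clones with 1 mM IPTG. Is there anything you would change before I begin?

I would give each clone its own IPTG dose, chosen to produce a similarly mild effect in the control strain. Your mutant can only look worse where the missing protection would have helped. Deplete a vital function too far and that protection probably becomes useless, so you could collect three false negatives.

For every clone, try cultures at 0.25 mM, with 0.1 and 1 mM on either side. Standardize cell density and induction length, and initially use the same concentration in the agar. Keep the setting that shortens control lifespan by a fifth or slightly less. That target is a rough guide from limited evidence, so carry a neighboring dose forward too. A potent clone may need less than anything in this range.

In the full assay, pair every strain and dose with equally induced empty vector. Divide the mean days lost on RNAi by the mean lifespan on vector, and compare that fraction between genotypes. Add a log-rank comparison of the treated animals, and measure the target transcripts by qRT-PCR to make sure silencing is comparable.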